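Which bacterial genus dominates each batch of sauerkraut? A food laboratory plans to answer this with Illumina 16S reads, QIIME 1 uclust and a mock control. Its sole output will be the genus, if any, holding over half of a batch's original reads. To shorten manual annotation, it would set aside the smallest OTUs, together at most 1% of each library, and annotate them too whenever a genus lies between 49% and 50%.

Use the cutoff as planned. Harsh filtering matters when counting taxa, because forcing an inflated uclust mock to its expected richness can delete true members. Here only a majority matters. Each read adds one count to one OTU, so a genus with n retained reads out of N original reads has share n/N. At most 0.01N reads were set aside, so its unfiltered share lies between n/N and n/N + 0.01. Only shares between 49% and 50% could change the verdict, and those get full annotation. Filter, sum by genus and report each majority.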